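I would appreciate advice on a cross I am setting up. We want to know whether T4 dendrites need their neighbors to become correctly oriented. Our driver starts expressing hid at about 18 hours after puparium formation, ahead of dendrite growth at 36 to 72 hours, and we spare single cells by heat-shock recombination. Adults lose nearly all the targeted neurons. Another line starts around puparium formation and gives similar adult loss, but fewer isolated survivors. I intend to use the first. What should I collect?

Your preferred driver has only an 18-hour head start on dendrite growth. Death and clearance can take days, so roughly half the neighbors' membrane signal could remain as growth ends. Normal orientation might then reflect cues from cells you thought were gone. That estimate rests on few brains, so measure both lines before committing.

Coexpress membrane GFP with hid, and collect ablated and control brains at 36, 54 and 72 hours and as adults. In the same region and depth, calculate R = mean GFP / mean neuropil counterstain for each brain. At each age, loss = 1 − mean R(ablated) / mean R(control).

Choose the line that leaves least between 36 and 72 hours, provided that neuropil layers and input targeting stay normal. Matching adult losses cannot make this choice for you. If the earlier line wins, accept the extra dissections, and give the heat shock after the cells emerge but before the driver activates.

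Finally, score survivors from both lines. A stronger defect with earlier removal suggests masking by lingering neighbors. Unchanged orientation supports independence only for the hours when they were largely gone.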